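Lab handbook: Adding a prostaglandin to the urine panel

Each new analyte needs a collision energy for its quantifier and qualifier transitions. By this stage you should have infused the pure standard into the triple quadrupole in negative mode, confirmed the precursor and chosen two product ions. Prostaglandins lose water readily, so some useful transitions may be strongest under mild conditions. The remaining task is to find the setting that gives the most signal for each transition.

1. Confirm which instrument the method is for. On a Q Exactive HF, lipid mediator spectra are often nearly constant below a normalized collision energy of about 18, so that stretch deserves only one point. This panel runs on a triple quadrupole, whose collision voltage is a different quantity. That boundary does not transfer, and an ordinary ramp is appropriate.

2. Ramp the voltage evenly, for example from 5 to 45 V in 2 V steps. Keep the low settings, because an easily formed product may peak there.

3. Record several readings at each voltage with a steady spray, so that a brief surge is not mistaken for an optimum.

4. Plot mean signal against voltage for each transition, using the whole ramp. If a maximum falls at either end, extend the range where possible, since the true peak may lie beyond it.

5. Refine each maximum in 1 V steps and enter the best value. Each transition can have its own voltage, so no compromise between them is needed.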